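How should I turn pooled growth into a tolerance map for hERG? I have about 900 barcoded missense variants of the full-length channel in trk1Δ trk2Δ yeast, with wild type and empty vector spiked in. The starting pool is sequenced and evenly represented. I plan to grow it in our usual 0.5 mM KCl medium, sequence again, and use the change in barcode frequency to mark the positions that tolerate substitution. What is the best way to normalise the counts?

**Best answer:** Normalise between wild type and empty vector, but first change your medium so that they differ. At 0.5 mM, expect neither to grow, leaving you a map of noise. hERG lowers the potassium requirement only modestly and rescues at about 5–10 mM.

Pregrow the two controls separately with 100 mM KCl and wash them well. Inoculate at OD 0.05 into your inducing medium, buffered to pH 6.0 without potassium, with 0, 1, 2, 5, 7.5, 10, 15, 20, 30 or 100 mM KCl. Follow them for four to five days at room temperature, and fit ln(blank-corrected OD) against time. Select where wild type's slope most reproducibly and widely exceeds a nearly flat vector, just below the concentration at which the vector takes off.

Then score each log frequency change as (variant − vector)/(wild type − vector). Run a parallel 100 mM pool to flag generally sick clones.

Labs report mixed results, so confirm the window in your strain. Discrimination among variants is unproven too, so spike in a known inactive allele.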